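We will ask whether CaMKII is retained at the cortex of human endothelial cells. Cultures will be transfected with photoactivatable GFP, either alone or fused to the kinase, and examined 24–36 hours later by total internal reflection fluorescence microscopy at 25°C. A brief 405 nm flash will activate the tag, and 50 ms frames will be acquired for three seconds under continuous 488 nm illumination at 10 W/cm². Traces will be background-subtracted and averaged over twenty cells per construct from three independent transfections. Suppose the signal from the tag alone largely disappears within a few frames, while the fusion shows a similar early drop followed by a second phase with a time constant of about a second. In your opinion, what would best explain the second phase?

If I read the slow phase as retention and turned out to be wrong, what would the controls have missed? My first candidate is photobleaching. The tag alone leaves too quickly to report its own bleaching rate, so that control cannot exclude it. I can estimate it, though. At 488 nm, 10 W/cm² is about 2.5 × 10¹⁹ photons per square centimetre per second. With an absorption cross-section near 10⁻¹⁶ cm², each tag is excited a few thousand times a second. Allowing roughly 100,000 excitations before bleaching gives a lifetime of tens of seconds. Bleaching would have to be more than ten times faster to set a one-second decay. Evanescent enhancement could narrow that gap, but probably wouldn't close it. Besides, molecules would have to stay near the surface to bleach there, which would itself imply retention.

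My second candidate is size, since CaMKII assembles into a dodecamer that diffuses much more slowly than GFP. Even at a rough 1 µm²/s, however, it crosses a 100 nm evanescent layer in about ten milliseconds or less. Lateral spreading in very thin cell margins could leave a tail, but uniformly slower diffusion should stretch the whole curve. Here the fusion keeps a similar early drop and adds a distinct phase, which fits two populations better.

I think the second phase is best explained by a pool of CaMKII transiently bound at the cortex, which dissociates and diffuses out of the illuminated layer, while the early drop is the free pool. The apparent residence time is about a second at 25°C, corresponding to an effective off-rate near 1 per second, with rebinding possibly lengthening it and bleaching shortening it slightly. Cortical F-actin is the likeliest partner, particularly for the β isoform, although these traces alone do not identify it.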